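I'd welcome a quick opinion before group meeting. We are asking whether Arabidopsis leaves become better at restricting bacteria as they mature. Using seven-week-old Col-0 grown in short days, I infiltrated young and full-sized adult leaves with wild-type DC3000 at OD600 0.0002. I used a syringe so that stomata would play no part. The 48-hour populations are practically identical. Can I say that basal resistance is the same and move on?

Not yet. Even after infiltration, wild-type DC3000 can hide stronger resistance in mature leaves, probably because its coronatine turns down salicylic acid defenses.

Repeat with an existing coronatine-deficient mutant and its parent side by side, treating the mutant as your primary comparison. Keep your dose and confirm equal day-zero counts. At 48 hours, compare log₁₀ CFU/cm² and test whether the age effect depends on strain. If only the mutant grows better in young leaves, mature leaves have resistance that your first assay missed. Results elsewhere are mixed, so check this across three independent experiments.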